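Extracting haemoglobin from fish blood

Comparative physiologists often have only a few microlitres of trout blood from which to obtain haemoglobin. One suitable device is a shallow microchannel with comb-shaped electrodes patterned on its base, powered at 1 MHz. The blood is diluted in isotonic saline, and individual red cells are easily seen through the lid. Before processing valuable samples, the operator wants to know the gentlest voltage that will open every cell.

Motionless cells give a misleading answer. Negative dielectrophoresis moves them onto the electrode centres, where the field is weak, whereas flow forces them past successive strong-field edges.

Therefore, pump steadily at 1–2 mm/s, apply maximum voltage, and wait several transit times. Success means that cells keep arriving at the inlet, none reach the outlet, and none collect between. Reduce by about 1 V per run until survivors appear, cooling between runs and staying well below 50 °C. Determine a separate threshold for each speed, and verify it by counting effluent cells.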